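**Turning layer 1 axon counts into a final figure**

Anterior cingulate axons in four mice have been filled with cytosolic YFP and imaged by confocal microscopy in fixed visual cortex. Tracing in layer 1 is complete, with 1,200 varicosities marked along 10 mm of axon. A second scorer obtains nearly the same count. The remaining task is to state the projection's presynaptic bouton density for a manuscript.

**Problem:** Reporting 120 boutons per millimetre would count non-synaptic swellings as boutons and leave out synapses between swellings.

**Cause:** YFP shows only axonal volume, so both scorers share the same blind spots. Discarding small swellings will not guarantee that the rest are synaptic.

**Remedy:** Relocate some imaged axons in volume electron microscopy and inspect both swellings and shafts. Measure p, the proportion of counted varicosities bearing synapses, and s, the proportion of presynaptic sites your count detected. Report 120 × p/s per millimetre, including uncertainty from both proportions and from resampling mice.

**If calibration is unavailable:** Report 120 varicosities per millimetre with an explicit sensitivity range. For illustration, assuming p of 0.55–0.95 and s of 0.75–0.95 gives about 70–150 boutons per millimetre. Label those inputs as assumptions. The truth could lie on either side of the raw figure.

**Caution:** Findings conflict between labs even within layer 1, and it is unknown whether projection or technique accounts for this. Verify any borrowed factor on your own axons.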